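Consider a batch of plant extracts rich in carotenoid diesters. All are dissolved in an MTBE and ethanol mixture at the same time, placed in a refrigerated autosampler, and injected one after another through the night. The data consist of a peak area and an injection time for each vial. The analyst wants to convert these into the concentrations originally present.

Hold the vials at 20 °C, and suppress oxidation with 0.1–0.2% butylated hydroxytoluene. The reason follows from what the needle samples.

The area at time t is A(t) = R × C × f(t), where R is the detector response, C is the original concentration and f is the fraction still dissolved. Ordinary calibration assumes that f equals one. Cooling lowers solubility, however, and f can fall even with MTBE present.

If a fraction k disappears each hour, f(t) = (1 − k)^t. For zeaxanthin dipalmitate at 10 °C, k can be roughly 0.1, which leaves about half after six hours. Queue position then masquerades as concentration. Because k probably differs among extracts, one correction factor is unreliable, and the loss must be prevented.

For small losses, A(t) ≈ A(0) − A(0)kt. Regressing area on time therefore gives the percentage drift per hour as 100 × slope / intercept. Inject the most concentrated extract hourly for the full batch duration and confirm that this is near zero.

Crystallization is an inferred cause. A declining signal that recovers after warming and mixing supports it.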